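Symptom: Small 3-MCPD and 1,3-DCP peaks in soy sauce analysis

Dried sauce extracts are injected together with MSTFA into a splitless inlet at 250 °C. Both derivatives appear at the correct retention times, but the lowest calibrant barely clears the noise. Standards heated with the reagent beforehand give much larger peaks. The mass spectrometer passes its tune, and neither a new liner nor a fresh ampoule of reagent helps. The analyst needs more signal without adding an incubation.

The likely cause is that MSTFA, boiling near 130 °C, is flushed from the hot liner too soon. Reduce the inlet to about 100 °C to retain it. Expect only a third to a half of the preheated standard's area per amount injected. To reach half or more, program the inlet from 60 to 250 °C at 2 °C/s and stay splitless for 120 seconds. This remedy does not work in every laboratory, so confirm it with replicate injections above and below 100 °C, comparing raw areas rather than internal-standard ratios.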